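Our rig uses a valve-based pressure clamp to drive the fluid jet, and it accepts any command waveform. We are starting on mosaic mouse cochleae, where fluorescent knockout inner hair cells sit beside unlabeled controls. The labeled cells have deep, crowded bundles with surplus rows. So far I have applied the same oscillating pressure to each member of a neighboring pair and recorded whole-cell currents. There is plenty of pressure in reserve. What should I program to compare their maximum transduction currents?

Program two identical bursts separated by a steady push toward the tallest row. Equal pressure need not recruit neighboring bundles equally, and using your reserve could split the crowded ones before all their channels respond.

Try five cycles at 50 Hz per burst and a 100 ms push, after confirming that your valve follows the command. Use pilot cells to find damaging pressures and to decide whether the push should continue through burst two. If it does, the inhibitory phase must still shut the channels. Keep that timing for all pairs.

For each cell, raise the oscillation until the current plateaus, remaining within the safe range. Then introduce the push at roughly a quarter of peak pressure, increasing it carefully while the second response grows.

Calculate R = I2/I1 from the mean peak-to-peak currents. A value above one suggests previously missed current, near one with flattened peaks supports saturation, and below one suggests adaptation, rundown or damage. Compare neighbors using their largest reproducible currents from intact bundles.

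The supporting evidence is narrow, so include sweeps without the push and treat unsaturated values as lower bounds.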